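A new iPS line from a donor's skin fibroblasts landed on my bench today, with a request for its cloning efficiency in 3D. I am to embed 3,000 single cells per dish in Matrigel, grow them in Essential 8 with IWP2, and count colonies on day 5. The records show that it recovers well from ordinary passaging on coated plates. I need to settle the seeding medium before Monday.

Each colony in such a count comes from a cell that first survived being alone in the gel. Early deaths therefore lower the number, however capable the line is. Y-27632 is enough on our coated plates, but sparse embedded cells in albumin-free Essential 8 still die with it. They need albumin as well, which should give roughly the survival of 10% CloneR.

So I will seed in complete Essential 8 with 1% w/v serum albumin, 10 µM Y-27632 and 2 µM IWP2. Each dish gets 100 µL of cell suspension mixed with 100 µL of Matrigel, set for 30–60 minutes at 37°C and topped with 3 mL of seeding medium. Albumin comes out after 24 hours, while both inhibitors stay. The percentage I report is 100 × day-5 colonies / 3,000.

Not every laboratory sees this benefit, and I cannot assume its size for this donor. I will check by running Y-27632, albumin, the pair, and CloneR side by side, with three dishes each.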